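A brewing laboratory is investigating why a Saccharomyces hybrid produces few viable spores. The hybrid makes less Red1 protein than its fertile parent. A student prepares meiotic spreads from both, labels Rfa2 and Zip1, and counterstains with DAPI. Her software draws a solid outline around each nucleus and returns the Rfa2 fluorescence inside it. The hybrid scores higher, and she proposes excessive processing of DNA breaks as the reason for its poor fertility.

**1. What else could make the hybrid brighter?**

Its spreads could contain more RPA clumps. These large bodies occupy DAPI-poor regions and, in repair-defective laboratory yeast, grow more frequent as Red1 declines. They also form in rad50S cells, which make breaks without resecting them, so their light cannot be read as resected DNA. A solid outline includes them, and subtracting background leaves them in the total. Their nature is unknown, and she must inspect her own images to learn whether this hybrid has them.

**2. If she finds them, how should she redo the measurement?**

She should stain rad50S derivatives of both strains in parallel, since break-free cells might miss aggregates that depend on breaks. She should select Zip1-positive nuclei and check spindle separation to confirm sampling before prophase exit.

Each nucleus needs an outer boundary and a chromatin mask with its holes unfilled. She should choose large-area and low-DAPI cutoffs from rad50S and apply them to coded images. A brightness cutoff might discard real long tracks.

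For at least 100 nuclei per strain, including those with clumps, she should report the fraction bearing clumps and calculate:

Corrected signal = intensity on chromatin outside clumps − (retained area × background per pixel).

Contamination = clump intensity ÷ whole-spread intensity, with background subtracted from both.

**3. What would justify saying that the hybrid resects further?**

The images are usable only if corrected rad50S values approach baseline and the strain difference withstands reasonable cutoff changes. Even then, masking is an unvalidated precaution. She needs a Southern blot at a hotspot whose restriction map she knows in both strains. Resection smears the break fragment downward, while longer tracts eliminate restriction sites and yield bands above the parental fragment. She should divide those bands by lane signal, subtract the time-zero value, and measure break levels independently.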